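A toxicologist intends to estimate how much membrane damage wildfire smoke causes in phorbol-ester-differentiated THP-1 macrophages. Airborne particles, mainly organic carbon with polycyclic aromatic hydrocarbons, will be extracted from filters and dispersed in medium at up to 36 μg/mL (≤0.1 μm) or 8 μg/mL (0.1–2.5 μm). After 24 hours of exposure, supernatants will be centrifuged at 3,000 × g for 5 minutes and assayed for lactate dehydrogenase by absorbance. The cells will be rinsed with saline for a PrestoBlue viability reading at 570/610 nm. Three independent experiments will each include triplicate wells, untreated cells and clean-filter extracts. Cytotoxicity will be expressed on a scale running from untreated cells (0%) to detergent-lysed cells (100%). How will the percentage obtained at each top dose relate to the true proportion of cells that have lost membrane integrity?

The percentage tracks membrane damage provided that the particles add little signal and released enzyme remains measurable.

Optical interference deserves a calculation because the spin will leave much of the ultrafine and dissolved material in the supernatant, and clean-filter extracts cannot correct for it. Organic-rich smoke absorbs roughly 1 m²/g or less near 490 nm. At 36 μg/mL over a 3 mm path, that gives about 0.05 absorbance units, or half that after dilution with reagent. Against a typical lysis window of 1–2 units, the error is roughly one to three percentage points, and under one point at 8 μg/mL. Such small particles scatter weakly, and direct dye reduction should be slow beside enzymatic turnover. Rinsing removes most particles before PrestoBlue is added.

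Adsorption could instead hide released enzyme. At roughly 50–100 m²/g and a few milligrams of protein per square metre, the top dose could bind around 5–10 μg/mL of protein. Medium with the usual 10% serum contains several thousand μg/mL, so those surfaces should be occupied long before much lactate dehydrogenase appears. Substantial loss would be a concern mainly in serum-free medium.

Timing could also matter, since enzyme released early loses some activity before collection. A large underestimate would require both an early burst of death and rapid decay, whereas the enzyme generally persists for many hours to days and these moderate doses are more likely to cause gradual injury. Differentiated THP-1 cells barely divide, so the lysed control should represent the starting cell number well.

At both top doses, the percentage should therefore approximate the true proportion of cells that have lost membrane integrity above the untreated background, provided the lysed control is within the linear range. Particle bias is probably a few points at most for the ultrafine fraction and smaller for the larger fraction, too little to mimic or mask substantial damage.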